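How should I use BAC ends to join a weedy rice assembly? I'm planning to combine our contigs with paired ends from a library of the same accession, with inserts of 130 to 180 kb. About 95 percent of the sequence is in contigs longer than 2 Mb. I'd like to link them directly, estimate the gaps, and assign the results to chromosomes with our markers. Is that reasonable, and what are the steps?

Map the BAC ends straight onto your contigs, and keep only pairs in which both reads have a unique, confident position. Ends in repeats are your main source of false joins, so this filter deserves the most care.

Direct linking is right for you because your contigs are over ten times longer than the inserts. The case to watch for is the opposite one. When RePS rice scaffolds of around 30 kb are linked by BACs four to six times their length, the assembly can come out almost twice as long as it should. The likely explanation is that pairs hop over neighbors, leaving interleaved chains. There you would first lengthen the scaffolds with intermediate links, such as those from a close relative's assembly. Your clones cannot hop over a 2 Mb contig.

After mapping, continue as follows.

1. Use pairs within single contigs to measure the insert size distribution and confirm that the reads face inward.
2. Inspect clusters of pairs with abnormal spacing or orientation, and break any contig that proves to be misassembled.
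3. Collect pairs whose reads lie near the ends of different contigs. Accept a join when at least two independent clones agree on order and orientation, and leave ambiguous ends unjoined.
4. Estimate each gap as the mean insert length minus the portions of the insert lying in the two contigs. Average over the supporting clones and fill the gap with Ns. Examine strongly negative values for overlaps.
5. Place and orient the resulting scaffolds with your markers, revisiting any join that combines different linkage groups.
6. Compare the total length, including Ns, with an independent genome size estimate, and check marker order along each scaffold.

Keep small contigs without clear support in an unplaced set. You need no intermediate linking round, so run the BAC scaffolding as you proposed.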